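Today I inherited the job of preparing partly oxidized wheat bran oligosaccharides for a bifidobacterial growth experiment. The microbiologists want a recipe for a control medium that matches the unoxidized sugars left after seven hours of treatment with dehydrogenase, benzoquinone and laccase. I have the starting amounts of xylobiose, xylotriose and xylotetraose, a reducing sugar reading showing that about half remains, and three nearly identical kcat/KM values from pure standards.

I could halve every starting concentration, but that assumes the sugars disappear in step. Those constants describe short assays without competing sugars. During a long, mixed reaction, the enzyme might favor longer chains and leave mostly xylobiose. My control would then supply different food, and we could wrongly credit a growth difference to the acids. Separate time courses would not settle this, and the reducing sugar reading only gives a total.

So I will repeat the actual treatment in triplicate and withdraw samples at one, three and seven hours. I need all six compounds resolved by hydrophilic interaction chromatography, each with its own calibration. I will also add up sugar and acid for each length, since a stray xylanase would remove long chains too.

Taking f as the converted fraction, I can set ln(1 − fA)/ln(1 − fB) beside the efficiency ratio, with uncertainties on both. The precedent for a mismatch is just one enzyme, so I cannot borrow a correction factor. The control recipe will come from the sugars I actually find at seven hours.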